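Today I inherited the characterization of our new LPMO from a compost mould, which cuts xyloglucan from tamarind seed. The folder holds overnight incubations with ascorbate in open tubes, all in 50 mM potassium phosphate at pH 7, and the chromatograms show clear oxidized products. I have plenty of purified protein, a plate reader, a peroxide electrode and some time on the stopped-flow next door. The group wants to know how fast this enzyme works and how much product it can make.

The overnight tubes probably measured slow peroxide generation, which can understate capacity a hundredfold. I need to add H₂O₂, and then the buffer may matter. Phosphate can slow copper reduction about tenfold and hasten inactivation while sparing the initial rate. Evidence is limited to very few enzymes at pH 7, and some barely respond, so I must measure reduction, rate and lifetime separately.

First, I will prepare MOPS as my reference, alongside phosphate and Bis-Tris at matched pH and temperature.

Second, I will titrate 0–500 mM phosphate into MOPS containing 2 µM enzyme, 1 mM 2,6-dimethoxyphenol and 50 µM H₂O₂, reading initial slopes at 469 nm. Inhibition there will not prove slower xyloglucan cleavage.

Third, and most important, I will record complete electrode traces with xyloglucan in each buffer, starting with 100 µM ascorbate and 50–100 µM H₂O₂. I will dilute the enzyme until the initial slope is resolved, to about 50 nM if it is fast.

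Fourth, whenever a trace flattens with peroxide left, I will add fresh enzyme. Renewed consumption indicates inactivation.

Fifth, I will vary ascorbate from 25 to 800 µM and, separately, vary xyloglucan. One reduction typically supports around twenty cleavages, so slow reduction stays hidden until reductant is scarce or substrate shortage lets peroxide reoxidize the copper. A buffer gap that widens as either falls suggests limiting reduction, although this pattern is inferred for phosphate from cyanide inhibition. High ascorbate needs caution, because copper released from damaged enzyme can generate extra peroxide and inflate yields.

Sixth, I will follow reduction by anaerobic stopped-flow fluorescence in each buffer. The slope of observed rate constant against ascorbate concentration gives k_red. Reduction is probably not limiting if k_red × [ascorbate] greatly exceeds v/n, where v is turnover per enzyme and n is cleavages per reduction.

My report will give initial rate and total turnover separately for each named buffer, with no blanket correction.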